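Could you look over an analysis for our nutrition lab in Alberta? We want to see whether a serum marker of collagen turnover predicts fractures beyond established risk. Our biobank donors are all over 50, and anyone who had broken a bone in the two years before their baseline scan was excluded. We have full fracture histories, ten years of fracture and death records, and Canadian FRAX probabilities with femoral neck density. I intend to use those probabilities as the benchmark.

Repair the benchmark first. FRAX treats all fracture histories alike, so your marker could look informative merely by tracking old spinal or repeated fractures.

Sort donors by their clinically diagnosed low-trauma fractures, disregarding the skull, neck, hands, ankles and feet. Anyone with a qualifying fracture should have been scored with prior fracture selected.

Donors with two or more get their major osteoporotic probability multiplied by 1.3 and their hip probability by 1.7, whether or not a vertebra was involved. Donors whose single fracture was a clinical vertebral one get only the 1.3 on major osteoporotic probability. Everyone else, including donors with just a hip fracture, keeps their score. The factors are not established for silent vertebral fractures seen only on imaging.

Your donors may differ from the mostly female referral patients behind these factors, so check the fit. Within each history group, divide observed ten-year cumulative incidence, with death as a competing risk, by mean adjusted probability. Look for ratios near one.

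Then test your marker against the adjusted benchmark, using the original as a sensitivity analysis.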